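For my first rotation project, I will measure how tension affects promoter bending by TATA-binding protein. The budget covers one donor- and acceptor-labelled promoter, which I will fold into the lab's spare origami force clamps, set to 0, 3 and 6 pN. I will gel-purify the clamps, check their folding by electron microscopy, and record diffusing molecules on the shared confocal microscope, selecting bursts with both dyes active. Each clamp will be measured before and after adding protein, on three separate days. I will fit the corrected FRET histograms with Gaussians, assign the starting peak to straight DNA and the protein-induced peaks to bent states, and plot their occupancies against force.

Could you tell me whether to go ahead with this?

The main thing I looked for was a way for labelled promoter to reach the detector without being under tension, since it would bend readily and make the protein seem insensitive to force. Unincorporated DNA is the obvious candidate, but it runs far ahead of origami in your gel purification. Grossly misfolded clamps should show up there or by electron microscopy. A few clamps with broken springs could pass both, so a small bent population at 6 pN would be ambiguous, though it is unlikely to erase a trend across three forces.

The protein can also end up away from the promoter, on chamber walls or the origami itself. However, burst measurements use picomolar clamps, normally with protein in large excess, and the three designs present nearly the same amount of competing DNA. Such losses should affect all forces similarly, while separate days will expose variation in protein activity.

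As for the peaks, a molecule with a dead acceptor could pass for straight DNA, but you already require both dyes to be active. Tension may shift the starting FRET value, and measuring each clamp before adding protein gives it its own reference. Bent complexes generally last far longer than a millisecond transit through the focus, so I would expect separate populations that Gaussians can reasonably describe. What would show that each new population is bent DNA? Every sample contains origami, so a signal requiring both protein and origami would pass all your controls, including 0 pN. Logic exposes that gap, but cannot say whether anything falls into it. There is experimental evidence, though limited, that with these clamps adding protein can produce a population near a FRET efficiency of 0.4 to 0.5 that appears unrelated to bending. Its cause is unknown. Counting it as bent would inflate occupancy most where bending is rare, flattening your force curve.

Go ahead, but first measure some of the same labelled promoter as a free duplex, with and without protein under matched conditions, to locate the straight and bent peaks. If an extra population is absent there and constant across the clamps, fit it with a fixed area and calculate occupancy from the other two peaks. Do not exclude anything by position alone, since real bent states can lie nearby.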